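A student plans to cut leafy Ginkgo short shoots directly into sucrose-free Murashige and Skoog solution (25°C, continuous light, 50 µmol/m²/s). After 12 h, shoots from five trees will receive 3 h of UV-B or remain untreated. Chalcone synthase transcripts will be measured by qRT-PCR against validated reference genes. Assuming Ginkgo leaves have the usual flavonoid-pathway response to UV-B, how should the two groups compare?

Chalcone synthase catalyses the first committed step of flavonoid synthesis. In the usual response, UV-B activates the photoreceptor UVR8, which acts through COP1 and HY5 to increase transcription of this gene. Transcripts typically rise within one to a few hours, so a 3 h exposure is suitable, even though the flavonoids themselves accumulate more slowly.

The shoots are detached and have no supplied sugar, which raises the question of whether the leaves will still be healthy enough to respond. They would have to wilt or exhaust their reserves within the 15 h experiment. However, cutting directly into solution maintains their water supply, the light permits some photosynthesis, and both the leaves and the woody short shoots hold stored carbohydrate. Starvation and senescence under these conditions would take days, so the tissue should remain responsive. Cutting may briefly induce chalcone synthase, but the 12 h rest allows much of that response to subside, and any remainder is shared by both groups.

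Trees may differ in baseline expression, so treated and untreated shoots are best compared within each of the five trees, after normalisation to the reference genes.

The UV-B shoots should have clearly more chalcone synthase transcript than the untreated shoots, seen as a lower ΔCt. A rise of several-fold is a reasonable rough expectation, although the exact size will depend on the UV-B dose.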